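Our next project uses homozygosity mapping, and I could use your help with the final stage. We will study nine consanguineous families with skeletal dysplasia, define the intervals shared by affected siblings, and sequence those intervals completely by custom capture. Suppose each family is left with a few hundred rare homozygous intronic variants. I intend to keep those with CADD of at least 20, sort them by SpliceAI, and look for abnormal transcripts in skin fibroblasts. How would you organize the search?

Make a separate list of variants that overlap mapped branchpoints before either score removes anything. CADD 20 or SpliceAI 0.5 discards about nine in ten known pathogenic human branchpoint variants. Mapping and capture do not alter those scores, so you could find the right interval and then delete its causal variant. A gentler threshold is no guarantee, since a variant with a SpliceAI score of zero can severely impair splicing.

1. Quality-check the calls from your shared intervals and export a VCF on GRCh37 or GRCh38, without score filtering.

2. Run BPHunter. Keep substitutions and deletions that hit positions −2 to 0 of a branchpoint 3–100 nucleotides upstream of an acceptor, where 0 is the branch nucleotide. Overlap recovers more than four in five pathogenic variants attributed to branchpoints.

3. Retain BPHunter scores of at least 3 out of 10. Move whole-motif deletions and changes at 0 or −2 to the top.

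4. Favor an intron's sole branchpoint, or the first or second of no more than three. Look for a consensus match, support from multiple sources and little population variation. Count conservation in a candidate's favor, but do not require it.

5. Count the variants that create an AG between a branchpoint and its natural acceptor, because the known variants that overlap misses are of this kind. Screening for them is untested, but flagging them is the first thing to try.

6. Continue using your CADD and SpliceAI ranking for the other variant classes.

7. Take each family's best branchpoint candidates into RT-PCR alongside its high scorers, measuring exon skipping and intron retention in patient and control fibroblasts. Nonsense-mediated decay can conceal the abnormal product, so where the transcript is depleted or barely expressed, test the variant by exon trapping against the reference allele.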